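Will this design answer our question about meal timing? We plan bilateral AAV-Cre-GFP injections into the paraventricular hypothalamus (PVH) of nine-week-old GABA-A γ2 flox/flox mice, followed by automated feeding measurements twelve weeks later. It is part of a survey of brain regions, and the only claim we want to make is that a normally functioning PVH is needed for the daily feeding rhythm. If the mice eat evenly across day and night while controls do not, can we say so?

Yes, your design supports that claim.

Deleting γ2 from the adult mouse PVH does more than disinhibit it. Neurons undergo apoptosis by eight weeks after injection, and you should expect visible tissue loss at your twelve-week time point. This is a serious problem for anyone concluding that overactive neurons, or the loss of rhythmic inhibition, changed the feeding pattern. The rhythm question calls for adult replacement with a constitutive γ2 copy.

You are asking only whether the nucleus has to work normally. A disinhibited PVH and a PVH with missing neurons both fail to work normally, so your conclusion follows in either case. How much the cell loss contributes to the behavior is unresolved, and your argument does not depend on it. You can run the standard procedure:

1. Randomly assign floxed littermates to AAV-Cre-GFP or AAV-GFP, matching dose, volume and surgery.

2. Keep both groups on the same light cycle and diet, and let them acclimate to the feeding cages.

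3. Record intake over several complete days. For each mouse, divide dark-phase intake by total intake. On a cycle of twelve hours of light and twelve of darkness, a value near one half means no day–night preference.

4. Compare this fraction between groups, treating each mouse as one observation. Inspect the hourly profiles too, so that a shifted rhythm is not mistaken for an absent one.

5. Confirm that the injections were centered on the PVH, using placement criteria fixed beforehand. Include cleaved caspase-3 staining and neuron counts against the controls, during the feeding measurements and at the end, to describe the state of the tissue. Reduced counts would not invalidate this claim.

You do not need another mouse line or an earlier endpoint. Go ahead, and if the rhythm disappears, report that normal PVH function is required for it.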